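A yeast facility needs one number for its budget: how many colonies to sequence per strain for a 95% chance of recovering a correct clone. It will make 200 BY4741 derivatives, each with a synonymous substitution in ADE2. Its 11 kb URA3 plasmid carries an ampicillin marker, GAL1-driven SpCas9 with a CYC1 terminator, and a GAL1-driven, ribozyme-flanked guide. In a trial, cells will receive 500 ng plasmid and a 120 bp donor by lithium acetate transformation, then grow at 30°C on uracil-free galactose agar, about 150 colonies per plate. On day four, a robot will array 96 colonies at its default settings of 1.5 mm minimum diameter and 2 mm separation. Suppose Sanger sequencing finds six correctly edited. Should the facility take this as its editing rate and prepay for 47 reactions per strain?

The arithmetic holds: six in 96 is 6.25%, and at that rate 47 colonies give a 95% chance of at least one correct clone. Six successes is a thin basis, though, with a 95% interval of roughly 2% to 13%. More sequencing would narrow that, but only usefully if you are sampling the right colonies.

Could colour have skewed the pick? A synonymous ADE2 edit should stay white, and your stated criteria are only size and spacing. Crowding seems harmless too, since at 150 colonies per plate the 2 mm rule should discard neighbours largely regardless of genotype.

The diameter rule is harder to dismiss. Cas9 and the guide are induced as soon as the cells reach galactose, so cutting and repair happen while the colony is being founded. A cell that is cut arrests until it repairs the break, whereas one with a defective Cas9 or guide can start dividing without that delay. Growth on selective galactose is already slow, so on day four a 1.5 mm cutoff could fall within the colony size range and favour unedited escapers. I can't tell from six positives whether that happened, and editing may really be poor. But the trial measures editing among large colonies, which need not be the rate on the plate.

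Would that matter if production used the same robot? Your 47 would then describe that workflow, for this guide and donor, but you would be committing to 9,400 reactions when a changed setting might remove most of them. If smaller colonies were half correct, purely as an illustration, five per strain would suffice.

I am confident you should not prepay on this result, though the size bias remains only a risk. First sequence about 48 colonies below the cutoff, picked by hand from the same plates, and compare them with the robot's 96. Then set the picking rule and budget from the better class.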